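Can a busy process leave almost nothing to detect?

Autophagy, the cell's recycling system, both makes and destroys its marker, LC3-II. In cells that already recycle briskly, a drug that stimulates the process can lower the marker by hastening its destruction. Anyone who insists on a rise will reject a working drug.

In plants, a tagged protein can carry RNA into compartments called peroxisomes and yet be scarcely detectable there, possibly because it is degraded or exported after entry. The delivered RNA is the better evidence of import.

In both cases, what we see depends on how long something stays as well as how often it arrives.

**Exercise.**

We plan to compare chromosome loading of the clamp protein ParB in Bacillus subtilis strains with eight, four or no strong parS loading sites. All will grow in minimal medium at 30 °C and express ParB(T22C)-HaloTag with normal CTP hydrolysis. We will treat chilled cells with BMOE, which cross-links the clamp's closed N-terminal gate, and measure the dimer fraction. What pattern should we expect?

**Solution.** The assay counts molecules in a temporary state. When such a state ends quickly, few occupy it, however many pass through. The closed gate corresponds to LC3-II or the imported protein, and reopening to their removal. A weak dimer could therefore be mistaken for poor loading.

How weak it will be has to be known from ParB itself. Expect signals near background in all three strains, with no useful gradient. Much of the chromosome-associated protein apparently has an open gate, presumably because hydrolysis outpaces closure. Blocking hydrolysis with E78Q strengthens the band, but that protein closes largely without parS, so neither version measures loading.

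Keep normal hydrolysis and use ChIP-qPCR, which measures the DNA recovered with ParB. Use anti-ParB serum, and determine recovery relative to input at each parS site, its flanks and a distant locus. Take the strain without strong sites as the baseline.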